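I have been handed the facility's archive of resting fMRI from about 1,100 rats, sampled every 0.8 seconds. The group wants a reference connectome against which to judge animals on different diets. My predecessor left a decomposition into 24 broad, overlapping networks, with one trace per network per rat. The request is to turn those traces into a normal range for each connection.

Before I call any spread biological, I need to know what each trace contains. If a sensorimotor network has parts with different timing, blending them could invent edges that vary from rat to rat and inflate my ranges.

In large human cohorts, stochastic PROFUMO at 100–150 modes retains broad networks, adds overlapping modes for their parts, and yields sparser, much more similar connectomes. I cannot assume that for rats, so I will fit 25, 100 and 150 and look.

My first job is counting real, non-empty modes in the group and in each animal. Classic PROFUMO may leave only about 40, and the stochastic version alone guarantees nothing. I will avoid subject-level SVD reduction and keep smoothing modest and uniform, scaled to a rat brain.

Then I will compute Tikhonov partial correlations at 0.01 across broad and added modes, apply atanh, and correlate upper triangles between rats. The group prior could manufacture agreement, so I will repeat this with time courses regressed without it and see whether split halves identify animals. Cross-validated prediction of age, which our diet question leaves out, will settle the dimensionality.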